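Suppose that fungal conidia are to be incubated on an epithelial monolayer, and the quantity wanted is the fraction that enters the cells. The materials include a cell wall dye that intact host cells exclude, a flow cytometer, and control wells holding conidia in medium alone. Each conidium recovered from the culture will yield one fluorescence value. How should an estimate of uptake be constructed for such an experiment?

Estimate uptake from each conidium's position in confocal z-stacks. The reason follows from how a negative reading arises.

Let f be the fraction of conidia inside cells, and let d be the fraction of external conidia that fall below the gate. If internal conidia remain unstained, the negative fraction is

N = f + (1 − f)d.

Equating N with f requires d to be near zero. A cell-free control, however well matched for time and medium, measures d only in the absence of cells. For calcofluor-stained Aspergillus fumigatus on BEAS-2B cells with serum, d is large: most conidia are negative at three hours, when imaging shows no uptake.

We therefore need a classification that does not depend on d. Label every conidium with calcofluor beforehand, fix after coculture, mark host membranes with fluorescent wheat germ agglutinin, and image the entire cell depth, since one plane can make surface conidia look enclosed. Washing removes many conidia, which rules out the inoculum as denominator. Use 100 × conidia enclosed in three dimensions ÷ cell-associated conidia.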